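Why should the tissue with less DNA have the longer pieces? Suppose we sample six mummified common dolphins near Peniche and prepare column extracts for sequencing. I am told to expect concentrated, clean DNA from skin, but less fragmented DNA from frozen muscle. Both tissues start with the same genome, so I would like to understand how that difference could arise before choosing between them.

Assume that breaks fall randomly. With b breaks per base pair, mean fragment length is about 1/b. Breaks accumulate at each stage, so:

b = b(carcass) + b(storage) + b(extraction).

Concentration measures recovered mass and appears nowhere in this sum. Skin can therefore give more, purer DNA in shorter pieces, as it does in these dolphins.

Which term explains the gap is unsettled. Shelter from sun and weather may lower the first for muscle. Extra disruption and overnight digestion may raise the last for skin, since muscle digests in 1.5 hours. We have also assumed that all the DNA is dolphin, yet muscle's long fragments could be microbial.

Because laboratories get differing results, check on three of your carcasses. Keep each tissue both frozen and in 96% ethanol to compare storage, equalize digestion times, and follow a gel with a long cetacean-specific PCR to confirm long dolphin DNA. Unless another combination amplifies better, use generous muscle samples frozen at −20 °C, choosing extracts by fragment size.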